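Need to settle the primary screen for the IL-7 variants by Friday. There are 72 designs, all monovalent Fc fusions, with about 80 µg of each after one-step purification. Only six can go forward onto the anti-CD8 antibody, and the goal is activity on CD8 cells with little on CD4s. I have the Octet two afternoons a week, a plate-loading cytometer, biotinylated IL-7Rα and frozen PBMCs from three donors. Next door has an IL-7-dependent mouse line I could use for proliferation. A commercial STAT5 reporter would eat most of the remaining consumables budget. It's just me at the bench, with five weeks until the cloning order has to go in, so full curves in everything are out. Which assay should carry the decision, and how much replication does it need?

Let pSTAT5 in PBMCs decide, gating CD4 and CD8 cells together. You want attenuated variants that targeting can rescue, so don't expect CD8 selectivity yet.

Screen all 72 in one donor, in single wells at 0.1, 1, 10 and 100 nM, with wild-type Fc fusion and unstimulated controls on every plate. Rest thawed cells, check CD127 and stimulate for 20 minutes. Then run the best 12 to 15 as eight-point curves in all three donors, since donors matter more than duplicate wells.

Titrate that shortlist against wild type for T cell binding by anti-Fc flow. Favor weak binders that still signal, since an antibody may add little to a variant that already binds cells well. That's uncertain for IL-7, so test rescue once fused.

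Use the Octet to confirm weakened IL-7Rα binding, and check SEC if available because aggregates distort potency. Advance six spanning roughly 10- to 1,000-fold attenuation, preferably with preserved plateaus.

Skip the reporter, and keep the mouse line as a fallback, since species differences could reorder your variants.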